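In corneal epithelial monolayers stimulated with the P2X7 agonist BzATP, ethidium enters about as large a fraction of cells as it does in pore-forming fibroblasts. Yet the larger dye TO-PRO-3, which enters most of the fibroblasts, stays undetectable in attached epithelial cells. Ethidium uptake also starts later in the epithelial cells. The usual endpoint count of ethidium-positive cells hides both differences, so it cannot by itself establish the canonical large pore, which should admit both dyes.

A truncated P2X7 form in these cells possibly prevents large pores from forming, but the cells may instead open too few ordinary pores for TO-PRO-3 to be detected. Neither the dye mismatch nor the late onset separates these explanations.

When characterizing a new cell type, test both dyes and compare onset times. Run ethidium and TO-PRO-3 in separate wells of your cells and of a pore-forming control, such as IMR90 fibroblasts. Stimulate with 100 µM BzATP and image continuously for 20 minutes at 37°C and 5% CO2. Record the percentage of positive cells and the time to first uptake. Count only attached cells, because shedding cells take up TO-PRO-3 even when the monolayer does not.

Before attributing uptake to P2X7, include vehicle and selective antagonist wells. Troubleshoot the assay unless the control shows antagonist-sensitive uptake of both dyes. The same result in your cells supports a canonical pore. If the antagonist does not reduce their uptake, do not assign it to P2X7. If only ethidium enters, try longer or stronger stimulation, keeping the same controls to catch nonspecific staining. This may reveal slow TO-PRO-3 entry, but neither outcome identifies the cause, and a negative result cannot exclude scarce pores.

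The mismatch is established in monolayers of the human corneal epithelial line HCLE at the dose and duration above. Some apical cells in stratified cultures admit a little TO-PRO-3 under flow with slightly longer stimulation. Retest when culture conditions change, and do not assume that the dyes agree in other cell types.

Ethidium alone is adequate when your cells already show antagonist-sensitive uptake of both dyes under the same conditions, or when you are asking only about ethidium permeability. Otherwise, require both dyes before claiming the large pore. If only ethidium enters, report ethidium uptake without detectable TO-PRO-3 entry under your conditions, rather than declaring the pore present or absent.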